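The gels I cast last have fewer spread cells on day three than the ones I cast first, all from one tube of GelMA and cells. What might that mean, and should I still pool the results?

Most likely the mixture changed while it waited, so don't pool the gels as equivalent yet. Compare total cells, viability and the fraction spread in early and late gels to separate the main causes:

- Cells may have settled. This changes total counts, in either direction depending on where you pipette, while the fraction spread stays similar. Mix gently before every cast.
- The GelMA may have cooled. Partial physical gelation before curing gives a stiffer network, leaving cells alive but round. Hold it at 37°C and keep the time between dispensing and curing constant.
- Cells may have suffered from waiting in the precursor, which would show as lower viability in late gels. Shield the tube from light and mix only what you can cast in about ten minutes.

If you cured everything together, also check whether the last gels sat at the edge of the light field.

For this run, plot the fraction spread against casting order. If it is flat and densities are similar, pooling is reasonable. Otherwise, keep all the gels and include order in the analysis, or repeat if treatments were cast in sequence, since order and treatment are then confounded. Either way, one tube counts as one independent replicate. Next time, number the gels as you cast and distribute early and late ones across treatments.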